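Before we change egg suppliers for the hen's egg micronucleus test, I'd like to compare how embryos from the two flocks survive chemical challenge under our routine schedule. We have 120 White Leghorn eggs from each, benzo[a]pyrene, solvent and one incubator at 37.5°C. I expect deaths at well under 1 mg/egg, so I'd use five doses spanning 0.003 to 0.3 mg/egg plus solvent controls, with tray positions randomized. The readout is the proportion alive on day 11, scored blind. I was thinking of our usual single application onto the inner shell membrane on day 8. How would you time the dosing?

The timing has to serve the supplier decision, which depends on whether the new eggs behave like the old ones in the assay you actually run. Dosing earlier might kill more embryos, since younger ones are often more vulnerable and exposure would be longer. It would also mix in more spontaneous early losses and compare the flocks at a stage you never treat. Repeated dosing would add handling and move you away from your routine in a similar way.

The reason to depart from day 8 would be if three days left too little opportunity for benzo[a]pyrene to kill anything. It needs uptake and metabolic activation, but by then the vascular chorioallantoic membrane is developing beneath the application site, and the embryo can activate polycyclic hydrocarbons. Your micronucleus assay relies on that same route and metabolism. Poor solubility could flatten the response at the top, so low mortality remains a risk. Still, you expect deaths well below 1 mg per egg, and a hundredfold range reaching 0.3 mg is a reasonable way to find them. With roughly half-log spacing, the experiment already does the job of a range finder, and a separate one would cost another incubation cycle.

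Six groups give you up to twenty eggs per dose per flock. That can reveal a substantial shift across the survival curves, although it won't establish that the flocks are identical. The shared incubator and randomized positions keep temperature gradients from masquerading as a supplier effect, the solvent controls show each flock's background losses, and blind scoring covers borderline calls.

The denominator does matter, because flocks can differ in fertility and early mortality for reasons unrelated to the chemical. If it isn't already routine, candle just before treatment and allocate only living embryos, so that survival is counted among those alive when dosed.

I would keep your single application onto the inner shell membrane on day 8, treating both flocks in the same session, and score on day 11.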